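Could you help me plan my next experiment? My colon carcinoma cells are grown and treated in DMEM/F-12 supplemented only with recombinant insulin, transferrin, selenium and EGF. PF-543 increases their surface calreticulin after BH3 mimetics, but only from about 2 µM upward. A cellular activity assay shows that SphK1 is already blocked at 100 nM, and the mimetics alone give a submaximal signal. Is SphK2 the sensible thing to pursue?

Most people would first match the effective dose to each isoform's range, and you can do just that. The comparison can mislead in ordinary serum, whose sphingosine-1-phosphate (S1P) may hide SphK1 inhibition. Such cultures call for testing 100 nM PF-543 in delipidated serum. Your medium supplies no S1P, so keep it.

Blocking SphK1 is not sufficient in your cells, and the response begins where PF-543 engages SphK2. Knock down SphK2 and repeat the mimetic treatment with and without 100 nM PF-543. This will help distinguish SphK2 alone, both isoforms together and an off-target effect.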